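When bacterial spores refuse to germinate after their calcium is mopped up, it is tempting to declare calcium an essential wake-up signal. But in *Clostridioides difficile*, tiny amounts probably help the germination machinery work as well. The mop removes both signal and helper.

The protein TDP43 sets a similar trap. Strip out the aromatic amino acids that let it form droplets, and its RNA splicing suffers. Two of them, though, aid splicing independently of droplets. Both experiments take away more than they claim to.

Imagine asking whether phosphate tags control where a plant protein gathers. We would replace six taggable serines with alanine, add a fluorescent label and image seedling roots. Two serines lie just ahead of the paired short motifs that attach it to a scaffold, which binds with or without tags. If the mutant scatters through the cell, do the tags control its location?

Those two serines could be both tagging sites and part of a gripping surface. Wherever jobs overlap, a single removal can make one job look too important. The tags correspond to the calcium signal, and the grip to the hidden helper, so scattering might merely reflect a poorer fit.

For this plant that is only a suspicion. But in the repair protein 53BP1, changing a serine five positions before a motif's core loosens its partner DYNLL1, probably directly, and adds to damage in a second motif. Map the whole stretch that your own partner holds, counting doubtful positions as inside. Change only outside sites in the main mutant. Then alter the inside ones separately and together, measuring both binding and location, and withhold credit from the tags if both decline.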